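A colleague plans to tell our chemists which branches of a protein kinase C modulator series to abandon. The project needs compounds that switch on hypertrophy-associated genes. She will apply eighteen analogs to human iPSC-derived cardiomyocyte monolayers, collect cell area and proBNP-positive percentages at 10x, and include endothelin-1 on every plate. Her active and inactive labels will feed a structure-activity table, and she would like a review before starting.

The customary move is to label an analog inactive when it looks like vehicle and endothelin-1 works, but that strong control says little about moderate responses. In at least one human line, modulators of this class can lift NPPA or NPPB roughly two- to fivefold without moving either imaging readout. False negatives in the table could end a productive branch of chemistry.

She should base the labels on qPCR. Treat about 500,000 cells per well in 12-well plates for 24 hours, alongside vehicle, 100 nM endothelin-1 and, as a moderate control, 10 nM bryostatin-1. Measure both genes against ACTB and 18S across independent differentiations, since an analog may raise just one.

Will that guarantee correct labels? No. qPCR does catch responses these images miss, but the suggested definition of inactive, both upper confidence limits below 1.5-fold, has not been validated. Noisy analogs should stay unresolved, and a failed control calls for troubleshooting cells and reagents.

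I recommend keeping every branch open until both transcripts support dropping it.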